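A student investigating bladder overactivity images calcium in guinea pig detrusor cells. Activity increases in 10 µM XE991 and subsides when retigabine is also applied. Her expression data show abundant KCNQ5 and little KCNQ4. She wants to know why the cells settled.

1. Must retigabine have acted outside Kv7?

No. This dose spares roughly half the current of Kv7.5-containing channels, so more than doubling the remainder would exceed baseline.

2. What if Kv7.4 predominated?

She should expect little rescue, because over four fifths of its current would be blocked.

3. What should she check before naming another target?

She should voltage-clamp her own cells in vehicle, XE991, and both drugs, especially as findings vary among labs. Substantial surviving current that retigabine restores favors Kv7. Quieting despite confirmed near-total block points elsewhere.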